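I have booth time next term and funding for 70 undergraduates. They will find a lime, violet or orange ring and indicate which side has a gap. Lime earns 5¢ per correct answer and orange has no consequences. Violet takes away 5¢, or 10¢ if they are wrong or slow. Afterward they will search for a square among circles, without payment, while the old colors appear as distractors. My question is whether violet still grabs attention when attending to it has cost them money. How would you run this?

I would change violet's payoffs first, because attending to it currently saves your students money. Subtract the expected outcome of missing from that of answering correctly, and you get +5¢, exactly as for lime. You need that difference to be negative.

Use these rules, rotating the colors through the roles across students:

| Role | Right answer | Wrong or slow |
|---|---|---|
| Gain | 80% win 10¢, 20% lose 10¢ | 0 |
| Neutral | 0 | 0 |
| Loss | 80% lose 10¢, 20% win 10¢ | 0 |

Stake everyone $10 for 600 trials, allow 800 ms per response, and explain nothing about payment except that they may win or lose. You might fear that they will abandon violet, but people mostly carry on answering. Try the deadline on a few volunteers, plotting each color's accuracy and timeouts across blocks.

Violet will probably be missed somewhat more, leaving fewer chances to learn about it. Have your program keep three counters of right answers and always serve the color that is furthest behind, with random tiebreaks. The counters will stay within one of each other. Violet should appear roughly 20% more often than lime, and students will about break even.

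In the square search, include each old color plus displays containing none. Measure slowing from orange, which controls for having been a target. First show that lime captures attention, then test lime against violet, and then obtain a Bayes factor for violet against orange. Use all 70 places, since the effects are small.

At debriefing, ask, "Why did you gain or lose money?" Treat anyone who brings up color as aware, probably around half. Students who watched for violet so as to sit those trials out should later be distracted by it, so test the interaction of awareness and distractor type. If there is no violet capture and no interaction, that account is weakened but not disproved.

Keep your conclusion to small cash losses, as colors paired with shock can capture attention. This task also cannot tell you whether violet is suppressed.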